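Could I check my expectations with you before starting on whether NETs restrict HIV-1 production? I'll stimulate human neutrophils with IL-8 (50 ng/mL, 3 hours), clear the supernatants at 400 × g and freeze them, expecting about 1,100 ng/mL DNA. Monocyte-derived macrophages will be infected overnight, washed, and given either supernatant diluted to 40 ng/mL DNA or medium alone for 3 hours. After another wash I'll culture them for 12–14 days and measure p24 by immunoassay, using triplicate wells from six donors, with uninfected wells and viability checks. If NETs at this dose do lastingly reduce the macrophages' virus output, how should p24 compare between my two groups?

Your immunoassay measures p24 accumulated in the medium, which reflects both output per cell and the number of producing cells. Cell loss could mimic restriction, but your viability checks address that, provided they capture detached cells too. Direct assay interference is unlikely after washing and 12–14 days of culture.

The supernatant also carries your IL-8, which can influence HIV replication and might mask a reduction. However, going from 1,100 to 40 ng/mL DNA is about a 27-fold dilution, leaving at most roughly 1.8 ng/mL of the added IL-8. That can signal, but it is present for only three hours, and macrophages commonly secrete comparable amounts themselves. It is unlikely to cancel a lasting effect.

If NETs did nothing, I would expect similar p24 in both groups, unless other neutrophil products were active at that dilution. Medium alone cannot exclude those, so a DNase-treated supernatant arm would help you attribute any reduction to intact NETs.

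If your hypothesis holds, p24 at days 12–14 should be lower in the supernatant-treated wells than in the same donor's medium-only wells, with comparable viability and uninfected wells at background. Expect a partial reduction, since infection is established before treatment, and express it relative to each donor's own control.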